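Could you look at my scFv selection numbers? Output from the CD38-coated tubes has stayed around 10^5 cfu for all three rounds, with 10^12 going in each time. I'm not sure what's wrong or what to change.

A flat recovery of one in ten million looks like background, with no enrichment. That is reasonable for round one, but I'd expect a rise of around 100-fold by round three. Titers can hide binders, though, so first run a polyclonal phage ELISA of each round on CD38 and blocker alone. If the CD38 signal rises, go straight to screening clones. Otherwise, check these in order:

1. The CD38 may coat poorly or unfold on plastic. Test a coated tube with a conformation-sensitive antibody, such as daratumumab. If the signal is weak, switch to biotinylated ectodomain on streptavidin beads, starting at 100 nM.
2. Display may be poor, or inserts lost. Run colony PCR on 20 clones per round and an anti-pIII blot. Grow with 2% glucose, remove it for phage production, and consider Hyperphage for round one.
3. Binders may be lost during recovery. Limit round one to five to ten washes, elute with 100 mM triethylamine for no more than ten minutes, neutralize promptly, and infect TG1 at an OD600 of about 0.5. Plate uninfected cells to exclude contamination.

Restart from the original library, since lost binders won't return, and include a blocker-only tube each round, looking for a tenfold difference. If purified protein still fails, pan on CD38-positive cells after depleting on matched negative cells.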